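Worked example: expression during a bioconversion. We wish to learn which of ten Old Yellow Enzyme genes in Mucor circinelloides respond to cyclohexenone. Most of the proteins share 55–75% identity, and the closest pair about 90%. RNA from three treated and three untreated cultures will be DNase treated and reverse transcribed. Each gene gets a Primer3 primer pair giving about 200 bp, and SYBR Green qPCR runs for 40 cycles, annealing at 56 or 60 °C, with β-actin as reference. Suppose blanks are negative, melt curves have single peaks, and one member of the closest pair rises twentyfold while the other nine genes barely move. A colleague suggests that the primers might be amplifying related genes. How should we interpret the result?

Cross-amplification is most plausible within the closest pair. At 90% identity, a 20-base primer would average roughly two mismatches to the sister gene, which may not prevent priming. Single melt peaks cannot exclude this, since such similar products could melt together. The more distant genes would carry roughly five to nine mismatches per primer and are unlikely to amplify.

Now consider what cross-amplification would do to the results. If both primer pairs recognised both sister genes, both assays would rise together. If the signal really came from induction of the sister, or any other family member, that gene's own assay should show the increase. Yet all nine barely move. Picking up an unchanged relative would add a steady background to treated and untreated samples, shrinking the apparent induction. The nine flat assays also argue against a shift in β-actin, which would move all ten together.

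The colleague's suggestion therefore does not explain the pattern. Under these conditions, cyclohexenone selectively raises the transcript of that one gene about twentyfold, making it the leading candidate for the bioconversion.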